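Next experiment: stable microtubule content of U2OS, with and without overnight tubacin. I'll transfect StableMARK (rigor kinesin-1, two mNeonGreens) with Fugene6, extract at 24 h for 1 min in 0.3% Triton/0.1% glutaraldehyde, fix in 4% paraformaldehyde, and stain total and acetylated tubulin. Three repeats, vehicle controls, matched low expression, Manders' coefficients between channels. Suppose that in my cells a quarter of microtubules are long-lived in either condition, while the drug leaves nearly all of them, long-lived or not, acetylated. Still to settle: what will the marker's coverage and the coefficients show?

StableMARK should cover about a quarter of the network in both conditions, while acetylation spreads to nearly all of it with tubacin. Taking long-lived microtubules to be about a quarter of polymer length, I expect the following approximate Manders' coefficients.

The fraction of total tubulin overlapping the marker should stay near 0.25. The fraction of total tubulin overlapping acetylation should rise from roughly that level towards 1. The fraction of marker overlapping acetylated tubulin should be high in both conditions. The reverse coefficient, acetylated tubulin overlapping the marker, should fall from high in vehicle to about 0.25 with the drug. Exact values will depend on thresholds and crowding near the nucleus.

Could the marker simply follow acetylation and light up everything? It would have to sense the modification, but acetylated lysine 40 of α-tubulin lies inside the microtubule lumen, whereas kinesin binds the outer surface. Acetylation changes that surface very little, and kinesin-1's preference is better explained by lattice conformation. The two labels normally coincide because long-lived microtubules have time to accumulate acetylation. Inhibiting HDAC6 breaks that link without giving the motor new preferred sites, and matched low expression limits spillover onto dynamic microtubules.

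I will report both directions of each coefficient, and read unchanged marker coverage alongside the drop in acetylated tubulin overlapping the marker as more acetylation with the same stable microtubule content.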